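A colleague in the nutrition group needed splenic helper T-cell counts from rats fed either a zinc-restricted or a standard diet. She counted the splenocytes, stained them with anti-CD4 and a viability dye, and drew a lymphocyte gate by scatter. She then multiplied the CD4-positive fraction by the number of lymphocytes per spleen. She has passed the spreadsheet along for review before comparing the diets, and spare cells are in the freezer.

Most marginal zone B cells in rat spleen express surface CD4, and close to half stain about as strongly as helper T cells. Their mouse counterparts are negative, which makes this easy to overlook. The spreadsheet therefore adds a sizable B-cell population to the T cells, and a dietary effect on either could move the total. Raising the CD4 threshold will not separate them.

She should restain the spare cells for CD3, CD4, CD45RA and HIS57. Helper T cells per spleen equal the total live count multiplied by the fraction of live cells positive for both CD3 and CD4. Marginal zone B cells, gated as CD45RA-positive and HIS57-bright, deserve their own column. Freezing can shift proportions, so fresh spleens are preferable for final counts.

She should also avoid defining B cells as CD4-negative, since that would drop many marginal zone cells while keeping follicular ones. The evidence covers young adults of only a couple of inbred strains, so she should plot CD4 on both B-cell subsets in her own animals.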